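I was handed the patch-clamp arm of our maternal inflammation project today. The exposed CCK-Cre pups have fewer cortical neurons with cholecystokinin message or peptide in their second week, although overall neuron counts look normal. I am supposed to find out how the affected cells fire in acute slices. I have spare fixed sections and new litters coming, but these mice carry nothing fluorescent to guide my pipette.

Neurons drop out of such counts when their marker falls below detection, yet they may still hold enough Cre to activate a virus. I might therefore manage without a reporter cross. Retention is poorly characterized, so I will first stain exposed and control sections at the injection age for Cre, alongside peptide and, separately, message. If exposure raises the marker-negative share of Cre-positive cells without reducing Cre totals, my targets should be reachable. I will then promptly inject a Cre-dependent fluorescent herpes simplex vector, patch about three days later, and check each recorded cell's marker afterward.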